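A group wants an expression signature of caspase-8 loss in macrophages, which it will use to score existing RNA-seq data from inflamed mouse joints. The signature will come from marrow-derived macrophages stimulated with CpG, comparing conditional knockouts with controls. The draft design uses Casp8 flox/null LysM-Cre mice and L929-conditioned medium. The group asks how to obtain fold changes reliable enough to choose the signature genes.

Bulk expression averages over whichever cells survive culture. Suppose a fraction f are deleted, and deletion changes a transcript R-fold. With equal RNA per cell and no cross-talk, the observed fold change is 1 + f(R − 1). As f approaches zero, the signature vanishes.

Now let d be the fraction of lineages that lose the gene, and s their macrophage output relative to undeleted lineages. Then f = ds/(ds + 1 − d). A null allele raises d. However, early progenitors require caspase-8, so loss after just one excision may push s toward zero. Needing two excisions may delay loss and preserve s. Blocking necroptosis could also protect s, but it shrinks much of the inflammatory difference being sought.

This points to flox/flox LysM-Cre marrow without necroptosis rescue. Differentiate it for seven days in 100 ng/mL recombinant M-CSF, replacing the variable L929 supplement, alongside Cre-negative littermate marrow.

The timing argument remains a hypothesis, the contributions of genotype and medium have not been separated, and success varies among laboratories. Adopt both changes, and verify yield and deletion, by PCR and immunoblot, before sequencing.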